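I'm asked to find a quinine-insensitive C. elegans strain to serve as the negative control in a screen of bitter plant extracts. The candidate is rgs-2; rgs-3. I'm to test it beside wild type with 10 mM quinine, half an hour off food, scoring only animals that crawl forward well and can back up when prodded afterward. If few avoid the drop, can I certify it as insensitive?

A movement defect is the obvious objection, but the prodding check excludes animals that can't reverse. What bothers me is declaring a lasting inability from one look at an impaired animal. Something that just takes longer would give me the same score. I remember that β-galactosidase injected into a mouse's brain ventricles stains mostly around vessels for a day, as though delivery had failed, and only then shows in hippocampal neurons.

My half hour is like that first day. It is long enough for rgs-2 or rgs-3 alone to go from defective to hypersensitive, but the double needs 45 to 60 minutes. I could certify a "negative" control that overreacts to dilute quinine whenever the screen runs late.

So I'll test separate batches at 10, 30, 45 and 60 minutes, each with its own wild type, continuing if the curve hasn't leveled. I'll use buffer, 1 mM and 10 mM, with at least 40 animals per condition over three days. If hypersensitivity to 1 mM emerges and avoidance of 10 mM returns, as I expect, I'll ask for another control strain.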